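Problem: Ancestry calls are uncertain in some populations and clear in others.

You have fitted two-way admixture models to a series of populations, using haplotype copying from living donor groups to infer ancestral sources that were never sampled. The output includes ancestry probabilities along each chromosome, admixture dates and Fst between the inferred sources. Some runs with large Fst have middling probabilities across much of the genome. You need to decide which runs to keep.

Keeping the runs with the largest Fst could retain poor fits and discard good ones. Across real populations, source Fst can be almost unrelated to expected accuracy, since even distant sources blur together if every donor panel resembles them equally.

To diagnose this, rebuild partial source genomes from each segment's likeliest ancestry, excluding runs with an almost empty minor source. Estimate Weir–Cockerham Fst (F) from sources a and b to each panel p, using site-specific counts and summing numerators and denominators before dividing. Then average over panels:

Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Uncertain calls with low Rst and substantial source Fst suggest that you need better donors. Uncertain calls with high Rst suggest old admixture or a tiny minor contribution.

Rst is a modest indicator with limited supporting evidence and no accepted cutoff, so rank only runs with comparable panels. Before keeping those at the bottom, see whether one panel is nearest to both sources, and confirm their dates independently, however tight the intervals look.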